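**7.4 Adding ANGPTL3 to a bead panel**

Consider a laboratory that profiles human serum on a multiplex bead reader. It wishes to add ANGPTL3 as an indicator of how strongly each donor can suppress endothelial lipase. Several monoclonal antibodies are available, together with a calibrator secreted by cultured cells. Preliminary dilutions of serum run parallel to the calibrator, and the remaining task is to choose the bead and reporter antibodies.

Put the same N-terminal monoclonal on the bead and the reporter. A monomer offers that epitope only once, so only oligomers are detected. This matters because lipase inhibition requires trimers. The calibrator is mostly trimeric, but serum ANGPTL3 seems, on limited evidence, to be mainly full-length monomer. Two different clones would count both and overstate the active pool, even with parallel dilutions.

Validate on size-exclusion fractions of serum, expecting one early peak. Added wild-type trimer should enlarge it, whereas an added trimerisation-defective mutant should raise essentially only the signal in a total assay.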